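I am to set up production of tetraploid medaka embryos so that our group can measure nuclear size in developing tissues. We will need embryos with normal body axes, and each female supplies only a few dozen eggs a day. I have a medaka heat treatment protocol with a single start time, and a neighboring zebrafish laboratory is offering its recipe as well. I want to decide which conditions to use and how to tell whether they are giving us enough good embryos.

I shouldn't assume that every start time that blocks a cleavage leaves equally healthy embryos. In zebrafish held at 28 °C, tolerance of two minutes at 42 °C peaks briefly at 18 minutes after fertilization. Among embryos that stall and then cleave normally, more look normal a day later than after slightly earlier or later shocks. The stage, around the end of pronuclear fusion, is the probable explanation, although the correspondence is loose.

Even in zebrafish, this isn't known to mean more good embryos per egg, so I would test 18 minutes against the usual time there too. For medaka, I have no assurance that such a peak exists. Their early development runs on a different clock, so I will treat the stage as a lead to check, without copying the minute.

1. I will fertilize in vitro and hold the eggs at one fixed temperature.
2. I will fix and stain unheated eggs every two minutes to find when pronuclear fusion finishes.
3. I will divide clutches equally among our protocol's time, the end of fusion, and times two and four minutes to either side of it. With such small clutches, I will repeat this over several days.
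4. I will use the medaka protocol's heat dose throughout, so that only timing varies, and record how many eggs enter each group.
5. I will provisionally keep embryos that miss either the first or second cleavage and then divide regularly, discarding those with no stall, irregular cleavage or acellular patches.
6. I will score normal development at the stage we need and check ploidy with chromosome spreads.
7. I will divide normal tetraploids by eggs treated. Dividing by embryos kept could flatter a time that lets very few through the sort.

If a time near the end of fusion delivers more normal tetraploids per egg, I will adopt it. If it merely improves the fraction among those kept, or does nothing, our existing medaka time stays.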